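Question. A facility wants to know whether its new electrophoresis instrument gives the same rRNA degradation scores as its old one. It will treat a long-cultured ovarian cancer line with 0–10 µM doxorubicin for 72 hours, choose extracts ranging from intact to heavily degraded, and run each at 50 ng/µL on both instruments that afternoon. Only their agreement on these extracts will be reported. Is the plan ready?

Model answer. The plan relies on a single old stock, and such stocks can carry unnoticed activities that are then ascribed to the treatment. In this system, Mycoplasma can replace the diffuse fragments typical of chemotherapy with sharp bands, falsely suggesting that the cells cut at specific sites.

That error arises only when someone infers biology from the pattern. Here both instruments receive the same extract, and the sole claim is that they agree about it. An infection might well shape the fragments, but it would give both machines identical molecules to measure.

The plan is ready. Keep the aliquots cold, apply the same integration boundaries, divide all abnormal area, sharp or diffuse, by the combined 28S and 18S areas, and examine the paired differences.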